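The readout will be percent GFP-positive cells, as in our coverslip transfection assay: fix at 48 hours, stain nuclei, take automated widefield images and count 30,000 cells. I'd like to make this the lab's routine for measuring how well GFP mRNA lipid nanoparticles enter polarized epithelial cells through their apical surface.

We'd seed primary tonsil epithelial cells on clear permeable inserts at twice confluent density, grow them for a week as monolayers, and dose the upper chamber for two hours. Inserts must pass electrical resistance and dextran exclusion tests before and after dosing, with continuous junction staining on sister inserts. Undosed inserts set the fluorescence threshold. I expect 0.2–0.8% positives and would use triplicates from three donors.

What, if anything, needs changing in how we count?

At 0.2–0.8%, you'd have 60–240 positives per 30,000 cells, so counting error is about 6–13%, which is fine. Membrane autofluorescence could matter at that frequency, but your undosed inserts share it and will show the false-positive rate.

Could particles get underneath the cells? Resistance and dextran rule out a generally leaky sheet. But they average over the insert, and you're looking at one cell in a few hundred. A handful of poorly sealed cells at the rim could pass both tests, and sister inserts can't tell you about the particular cells that turned green.

Then there's the seeding. At twice confluent density, where do the spare cells go? Many will wash off, but tonsil epithelium naturally stratifies, so some may sit on top of a perfectly tight layer. Those would meet the full dose without necessarily having a distinct apical surface. If they made up just 1% of cells and 30% were transfected, you'd get 0.3% positives with no apical entry at all. Replicates and donors could all reproduce that.

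Would your images reveal it? On a coverslip, any green cell is a valid success. Here its position matters, and widefield GFP with a nuclear stain won't reliably distinguish a cell within the sheet from one lying on it.

So I'd change what qualifies as a positive. Stain the dosed inserts themselves for ZO-1, keep the widefield scan to find green cells, and revisit those with confocal stacks. Count them only if they sit within the monolayer with a complete apical junction ring, away from gaps and the rim, and use nuclei from equivalent intact areas as the denominator. Tally the other green cells separately, and make the junction-verified percentage your routine readout.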